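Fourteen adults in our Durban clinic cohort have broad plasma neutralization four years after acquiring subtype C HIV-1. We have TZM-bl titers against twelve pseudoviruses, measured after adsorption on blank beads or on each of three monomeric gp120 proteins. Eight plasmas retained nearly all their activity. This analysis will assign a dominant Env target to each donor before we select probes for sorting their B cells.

Labeling the eight undepleted donors as apex, interface or gp41 responders could send us into sorting with the wrong probes. Broad responses to the N332 glycan supersite can also survive monomer adsorption, possibly because they favor trimers or need glycans that the recombinant protein presents differently.

All fourteen donors will therefore be tested on supersite mutants. For each donor, we will select at least four sensitive strains, including some outside subtype C. Each wild type will run beside an N332 knockout and a double knockout lacking a nearby glycan as well, since that glycan may compensate for the single loss. Apex mutants at 160, 166, 169 and 171 will run in the same batch.

Fold loss will be wild-type ID50 over mutant ID50. We will rank sites by its median and by the share of strains affected. Repeated losses across at least four backgrounds will support N332 regardless of depletion, pending antibody isolation.

About half of our N332 donors might resist depletion, but experience elsewhere is inconsistent, so we will check agreement donor by donor.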